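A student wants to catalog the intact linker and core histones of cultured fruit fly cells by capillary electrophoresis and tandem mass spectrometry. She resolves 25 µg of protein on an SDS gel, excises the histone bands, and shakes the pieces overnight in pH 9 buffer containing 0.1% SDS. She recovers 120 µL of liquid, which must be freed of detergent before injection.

Question 1: Why is ordinary acetone precipitation a poor choice, even done quickly on ice?

Answer: It can leave her with no H1 signal and with false proteoforms spaced 98 Da apart. The extra peaks probably come from acetone condensing in base and then reacting with protein. Cold and speed cannot be trusted to stop either problem.

Question 2: What should she do instead?

Answer: She should slowly add 40 µL of 100% (w/v) trichloroacetic acid, making about 25%, which brings H1 down in a redissolvable pellet. She ices the tube for 30 minutes and centrifuges for 10 minutes at 10,000 × g and 4 °C. Cold acetone serves only to wash the acidified pellet twice. After air-drying, dissolving in water and vacuum-drying, she adds 50 mM ammonium acetate, pH 9.

Question 3: How can she tell that it worked?

Answer: Because supporting data are sparse, she should compare a five-histone standard before and after processing. Spectra should retain H1 without new +98 Da peaks, and gel bands will reveal each family's recovery, with H4 deserving particular attention.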